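See a glowing neuron in a G42 reporter mouse, and you might hastily write "fast-spiking". In neocortex you would be right. In piriform cortex, which processes smell, the labelled cells fire only about a third as fast. What a marker identifies depends on the population you apply it to.

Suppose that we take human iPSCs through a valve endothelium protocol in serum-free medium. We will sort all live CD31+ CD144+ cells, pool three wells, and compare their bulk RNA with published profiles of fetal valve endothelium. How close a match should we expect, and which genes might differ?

Again we are reading identity from a label, and different cells can wear the same one. Our gate is the glow, and vascular endothelium is the unexpected neuron, except that here it is mixed in with the cells we want. Expect excess vascular transcripts and weakened endocardial ones. If a fifth of the cells are vascular, a gene tenfold enriched in them reads 2.8 times too high. You might blame poorly specified valve cells.

Fortunately, this mixture can be split alive. From the CD144+ gate, take LEPR+ CLDN5− cells, keeping the CLDN5+ vascular cells separately for comparison. Resist using NPR3, because it finds chamber endocardium and loses the valve cells. Check the separation by qPCR on your own line before sequencing, and call the product endocardial-enriched, since chamber and valve cells remain together.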